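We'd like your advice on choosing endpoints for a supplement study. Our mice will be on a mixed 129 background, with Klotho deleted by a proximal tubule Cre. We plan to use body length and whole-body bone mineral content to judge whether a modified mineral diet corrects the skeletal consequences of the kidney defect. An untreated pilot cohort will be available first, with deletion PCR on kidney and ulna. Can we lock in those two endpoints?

Examine the pilot animals' spines before committing to either endpoint. Run excision PCR separately on spine, kidney and ulna from several Cre-positive flox/+ mice, with Cre-negative controls. Then survey tails and spinal radiographs across the pilot, including Cre-only mice, and count malformations per genotype.

An ulna result cannot clear the backbone. Adult C57BL/6J mice with Fgfr1 deleted by γGT-Cre frequently have curled tails and misshapen vertebrae, for reasons nobody has determined. A little evidence also shows excision in their spines while long bone is negative. It isn't established whether this carries over to Klotho, your driver or your background. If it does, vertebral shape could distort both endpoints, and you could misjudge how well the diet corrects the renal problem.

Plan to report limb measurements on their own, with serum minerals and hormones. If the pilot spines are negative and normally formed, proceed, remembering that bulk PCR may overlook rare cells. If they are positive or deformed, regard both endpoints as potentially confounded and don't make the diet's success depend on them.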